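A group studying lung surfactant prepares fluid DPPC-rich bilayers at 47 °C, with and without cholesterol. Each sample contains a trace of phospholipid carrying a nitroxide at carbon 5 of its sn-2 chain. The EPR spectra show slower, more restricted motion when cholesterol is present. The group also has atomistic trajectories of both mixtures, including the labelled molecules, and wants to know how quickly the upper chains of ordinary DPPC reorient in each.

A hasty answer would give DPPC the label's slowdown, or deduce a speed-up from tighter confinement. Both confuse quantities that arise separately.

The spectrum reflects a moving nitroxide axis, the cross product of the two N–C bonds. Its host counterpart is the cross product of the two C–H bonds at the same carbon. Normalise each to u. Averaged over molecules and time origins, orientational memory is C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2.

Confinement preserves a fraction S² of that memory. Letting the remainder decay through fast and slow motions gives

C(t) = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].

Integrating the bracket gives τeff = wτ1 + (1 − w)τ2. For a narrow cone of half-angle θ, this scales as θ²/D, so a falling diffusion coefficient D can cancel the effect of narrowing.

Therefore fit S and τeff independently for each species and mixture, confirming each plateau. In simulated fluid DPPC, expect much higher host order, little change in host time and roughly twofold probe slowing. Findings differ between laboratories, and your mixture may differ too, so check host times against NMR relaxation.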